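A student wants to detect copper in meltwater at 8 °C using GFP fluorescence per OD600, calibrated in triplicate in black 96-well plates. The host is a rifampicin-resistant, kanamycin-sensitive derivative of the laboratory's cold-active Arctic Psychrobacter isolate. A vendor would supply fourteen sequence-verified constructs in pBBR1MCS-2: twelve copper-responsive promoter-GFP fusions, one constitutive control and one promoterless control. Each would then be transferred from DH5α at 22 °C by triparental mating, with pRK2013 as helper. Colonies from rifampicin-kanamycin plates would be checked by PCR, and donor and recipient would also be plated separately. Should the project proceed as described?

Rifampicin should remove the DH5α donor and the helper, kanamycin should remove the unmated recipient, and plating donor and recipient separately will reveal breakthrough. PCR then checks for the construct. That selection seems sound to me, and 22 °C is a reasonable compromise between E. coli conjugation and the tolerance of a cold-active recipient.

GFP will mature slowly at 8 °C, but the constitutive control will show whether usable signal develops, while the promoterless control measures background. The constitutive construct will also help distinguish copper toxicity from promoter response. Those concerns are already covered.

What I cannot find is any evidence that this isolate maintains pBBR1MCS-2. Its broad host range does not guarantee replication in a particular environmental Psychrobacter, and results with this vector in the genus differ between laboratories. The helper provides transfer functions, but once the plasmid arrives, its replication protein must be expressed and work with the host machinery, and its kanamycin marker must function. Sequence verification establishes none of this. All fourteen constructs share that dependency, including both controls, so the student could pay for the whole set and obtain only empty plates. The planned PCR comes too late to protect the purchase.

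The vector may well work, but finding out takes only the empty backbone and a week or two, using a mating procedure the student must establish anyway. That is cheap compared with rebuilding fourteen plasmids.

I would hold the order and first mate empty pBBR1MCS-2 into the actual recipient, with the planned selection and controls. The student should restreak candidate Psychrobacter colonies, grow them under selection at 8 °C and recover intact plasmid, since PCR directly from the mating plate could detect residual donor DNA. If the plasmid is maintained, the order and the project can go ahead as described. If no stable transconjugants appear, although the same donor and helper transfer it to a marked E. coli recipient, I would switch to a mobilizable shuttle vector with a native Psychrobacter replicon and order the fusions only once that backbone has established in the isolate.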